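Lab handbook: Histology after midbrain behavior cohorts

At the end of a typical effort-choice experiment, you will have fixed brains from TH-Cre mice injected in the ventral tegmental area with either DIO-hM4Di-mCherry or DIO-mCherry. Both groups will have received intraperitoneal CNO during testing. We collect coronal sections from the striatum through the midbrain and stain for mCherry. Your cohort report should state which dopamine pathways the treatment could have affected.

1. Draw the projection map from the mCherry-only animals. This choice matters most. The fusion shows where receptor accumulates and can leave axons undetected even after antibody amplification. Those axons can still lose output when CNO inhibits their cell bodies, so a fusion map can exaggerate specificity.

2. Check that the groups had comparable serotype, promoter, titer, volume, coordinates and expression time, because each can alter labeling. In new cohorts, consider co-expressing a cell-filling reporter of another color so that you can compare within animals.

3. Compare the labeled cell bodies. Inspect the substantia nigra in particular, since spread there could itself explain extra dorsal striatal fibers.

4. Stain matched target sections in one batch and image them with the same settings, so that processing does not create a difference. Repeat this for each new construct. The evidence for narrower fusion labeling is qualitative, and there is no factor that converts one map into the other.

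5. List all territory reached by unfused mCherry as potentially affected. Labeling shows that an output could have been inhibited, without proving that it was. If both maps favor the same region, you may report preferential targeting.

6. To assign the behavior to one projection population, restrict expression and repeat the task. Inject a retrograde Cre-dependent Flp vector into the target and a Flp-dependent receptor vector into the midbrain. Collaterals of the selected neurons remain exposed, because they share the inhibited cell bodies.

7. Before describing a region as spared, measure dopamine release there with and without CNO, since histology does not measure output.

8. If only fusion staining is available, report receptor location and leave the range open. For example, write: "Receptor label was sparse dorsally, but the fusion may underreport axons, and systemic CNO may also have inhibited dorsal projections."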